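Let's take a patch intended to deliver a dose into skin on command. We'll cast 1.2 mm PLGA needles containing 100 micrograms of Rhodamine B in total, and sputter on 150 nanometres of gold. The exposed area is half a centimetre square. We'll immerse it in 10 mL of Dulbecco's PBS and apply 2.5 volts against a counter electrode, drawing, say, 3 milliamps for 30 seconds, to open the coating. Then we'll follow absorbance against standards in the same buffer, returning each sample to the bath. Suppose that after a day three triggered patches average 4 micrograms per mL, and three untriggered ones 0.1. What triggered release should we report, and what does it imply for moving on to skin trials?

We multiply 4 micrograms per mL by 10 mL and get 40 micrograms released per triggered patch, or 40% of the load. The untriggered patches release 1 microgram, or 1%. Because we return every sample to the bath, we need no correction for withdrawn dye. We can therefore attribute 39 micrograms to triggering, with total release forty times that of the controls. The gold evidently holds the dye in until we apply the pulse.

Before moving to skin, we might wonder whether the current would heat the needles enough to injure tissue. We are supplying 2.5 volts at 3 milliamps, which is 7.5 milliwatts, or about 0.23 joules over 30 seconds. If all of that became heat, our bath would warm by only about 0.005 °C. Skin offers a smaller heat sink, so we should also consider just the tissue around the needles. A piece 5 mm by 5 mm and 1.2 mm deep weighs roughly 30 milligrams and needs about 0.1 joules to warm by one degree. That gives a rough rise of 2 °C with no heat escaping at all. In practice, heat spreads a couple of millimetres in 30 seconds, which lowers the rise and evens out warm spots at the tips. Starting from skin at about 33 °C, we would remain far below the mid-forties, where even prolonged exposure only begins to burn. We would need many times this energy for heating to matter.

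So we report 40 micrograms released in 24 hours against 1 microgram without triggering, a net release of 39% of the load, along with the spread among the three patches in each group. The coating works as an electrically opened barrier in buffer, and we have good grounds to proceed to skin trials and measure the dose delivered there.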